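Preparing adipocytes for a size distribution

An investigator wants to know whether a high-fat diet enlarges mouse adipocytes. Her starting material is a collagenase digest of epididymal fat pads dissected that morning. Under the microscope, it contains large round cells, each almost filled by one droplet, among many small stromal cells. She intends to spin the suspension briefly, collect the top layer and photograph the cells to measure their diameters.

Collect the floating layer as planned, wash it and measure the cells.

Skimming becomes unreliable when adipocytes have been differentiated in culture. Some cultures yield floating cells, whereas OP9 stromal cells induced for six days can leave even their large adipocytes in the pellet. The reason is unknown, so both fractions of a culture need checking before either is discarded. These cells, however, matured in the animal and came directly from tissue. Such adipocytes consist mostly of lipid, with a density near 0.91 g/mL, and rise readily in ordinary buffer while the stromal cells sink.

1. Pass the digest through a coarse mesh, about 250 µm, to remove undigested tissue. Fine strainers can retain or damage large adipocytes.
2. Let the suspension stand until a creamy layer forms, or spin gently, for example at 100–200 × g for a few minutes. Avoid chilling it.
3. Remove any clear oil from the very top. This is lipid released by broken cells.
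4. Transfer the creamy layer to a fresh plastic tube with a wide-bore tip. The pellet is the stromal vascular fraction, which may be discarded or kept as a source of progenitors.
5. Add warm buffer containing albumin, mix by gentle inversion, let the cells rise and withdraw the liquid beneath them. Repeat twice.
6. Add a nuclear stain that enters live cells, so that intact adipocytes can be distinguished from oil drops.
7. Mix gently just before sampling, because larger cells rise faster, and load a chamber deep enough to avoid flattening them.
8. Photograph fields chosen without regard to cell size, and measure the nucleated adipocytes against a calibrated scale.

Handle both diet groups identically and compare their distributions with the mouse as the unit of replication. Ordinary flotation supplies the population that this question requires.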